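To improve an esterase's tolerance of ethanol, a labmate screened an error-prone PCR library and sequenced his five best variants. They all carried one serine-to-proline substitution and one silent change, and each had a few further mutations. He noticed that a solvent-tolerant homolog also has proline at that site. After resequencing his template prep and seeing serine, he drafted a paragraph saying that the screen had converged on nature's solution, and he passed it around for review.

These data do not yet support convergence. The silent change accompanies the proline every time, which suggests that all five variants descend from one molecule. Such a molecule could be an early PCR error or a template variant below Sanger's detection limit of roughly 15–20%. Either can spread through a library at an amplification or cloning bottleneck, before any ethanol is added. The second template read therefore settles little, and the homolog says nothing about what this library contained.

The most useful next step is to return to the unscreened stock and sequence four or so colonies, grown with only the plasmid's antibiotic and chosen blindly. Proline among them would mark it as likely library background. He should then turn to the mutations that distinguish his five variants, particularly any that lie close together. If proline is absent, he needs a larger unscreened sample before writing that it was enriched.

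Finally, he should make the proline and each other candidate as single mutants of a purified, verified parent clone and measure ethanol tolerance alongside that parent. Candidates that fail alone deserve another test with the proline present.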